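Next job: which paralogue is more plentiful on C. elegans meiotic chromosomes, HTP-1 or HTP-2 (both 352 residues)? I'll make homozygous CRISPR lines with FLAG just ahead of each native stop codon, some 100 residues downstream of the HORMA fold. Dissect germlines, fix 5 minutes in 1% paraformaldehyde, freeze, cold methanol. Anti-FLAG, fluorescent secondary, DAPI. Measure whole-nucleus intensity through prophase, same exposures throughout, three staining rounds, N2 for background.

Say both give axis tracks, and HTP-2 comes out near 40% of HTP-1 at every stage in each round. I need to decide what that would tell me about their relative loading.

Let's start with what makes the two signals comparable. Each protein comes from its own locus, carries the same epitope and is detected with the same antibodies at the same exposure. After subtracting N2 background, and provided the images aren't saturated, intensity should track the number of tagged molecules.

Could the tag disturb them? It is well clear of the HORMA fold, which binds the motifs that recruit these proteins to the axis. Their tails do carry closure motifs of their own, so the position isn't necessarily inert, but a short appended tag leaves those sequences intact. To turn equal loading into our result, it would have to reduce loading or antibody access 2.5-fold more for one of two very similar proteins tagged at the same position. With both forming tracks throughout prophase, that is unlikely. Normal embryo viability, few males and six diakinesis bodies would be the routine confirmation, particularly for HTP-1, whose loss is much more obvious.

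We should also ask how much of the whole-nucleus signal is off the chromosomes. For axis amounts to be equal, at least 60% of the HTP-1 signal would have to be nucleoplasmic, even if none of the HTP-2 signal were. We would expect to see that as a substantial haze peculiar to HTP-1. Brief, light fixation should if anything favour retention of bound protein, and a steady ratio as the axes assemble and remodel also argues against a large, unequal free pool. A modest one could shift the percentage without changing the ranking.

We can take the result to mean that HTP-1 is the more plentiful paralogue on meiotic chromosomes, with HTP-2 at roughly 40% of its level throughout prophase. That describes the amount loaded, and leaves open whether the difference arises from expression, stability or affinity for the axis.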